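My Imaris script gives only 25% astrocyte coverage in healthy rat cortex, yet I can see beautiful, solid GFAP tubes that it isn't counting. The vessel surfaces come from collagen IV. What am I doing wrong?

My best bet is that those tubes have no collagen IV surface inside them. In perfusion-fixed adult rat brain, heavily GFAP-wrapped segments often stain weakly or not at all for collagen IV, so the script drops your best-covered vessels and underestimates coverage. The cause is uncertain, so don't read gaps as missing basement membrane. Overlay the surfaces on both raw channels and step through one missed tube in slice view.

- If raw collagen IV is weak or absent there, build surfaces from RECA-1 or lectin, after confirming that it continues through the tubes. Gaps can persist after pepsin retrieval, and patching them with GFAP makes the measurement circular. If you can't restain, report coverage of collagen-positive segments only.
- If collagen IV is visible but has no surface, lower the threshold and relax the size filters. Background subtraction with too small a diameter can also erase large vessels.
- If both surfaces exist but don't touch, your contact rule is too strict. Endfeet lie outside the basement membrane, so use a distance transform and count vessel surface within 0.5 to 1 µm of GFAP. Fill the lumens too, or the inner wall inflates your denominator.
- If the tube has no GFAP surface, check that channel's threshold and filters.

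Even after correction, coverage may stay fairly low. Solid GFAP sleeves usually surround penetrating vessels, while most cortical vessels are capillaries with little detectable GFAP, and the near-complete coverage in textbooks comes from electron microscopy. Report capillaries and larger vessels separately, and use aquaporin-4 if you want endfoot coverage.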